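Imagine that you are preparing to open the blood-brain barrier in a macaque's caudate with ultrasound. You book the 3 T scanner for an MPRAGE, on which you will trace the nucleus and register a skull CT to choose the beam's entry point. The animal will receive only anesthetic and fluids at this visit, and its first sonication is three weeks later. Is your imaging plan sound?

A hasty verdict would reject MPRAGE for a weakness that doesn't apply here. After sonication and gadolinium, it can show deep gray matter leakage poorly, while the turbo spin echo sequence T1-SPACE can reveal distinct foci. That advantage varies between labs, so you would compare the two yourself when looking for an opening. But consider what this animal receives. With no contrast agent and no sonication yet, there is no leakage to miss. You need anatomy and registration, and MPRAGE is right for both. Go ahead with the scan as booked.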